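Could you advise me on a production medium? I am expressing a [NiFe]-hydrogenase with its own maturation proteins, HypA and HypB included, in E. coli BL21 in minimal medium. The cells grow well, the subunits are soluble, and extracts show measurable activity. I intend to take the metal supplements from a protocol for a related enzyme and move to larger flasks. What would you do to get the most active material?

Titrate nickel before scaling up, because a borrowed dose may be too high or too low. Cupriavidus necator soluble hydrogenase in M9 autoinduction needs only 1 µM, even without a permease, and 25–100 µM brings no benefit or reduces activity. Its regulatory hydrogenase, induced with IPTG, can benefit up to 100 µM despite having a permease. Labs disagree and nobody knows why, so test your own system. Run triplicates at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, measure growth and specific activity, and keep the lowest concentration giving full activity.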